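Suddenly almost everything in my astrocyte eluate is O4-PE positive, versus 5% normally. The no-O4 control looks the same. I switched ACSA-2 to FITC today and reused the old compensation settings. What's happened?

Almost certainly, FITC from your ACSA-2 is spilling into the PE detector and the old compensation isn't removing it. Nearly every cell in the eluate is ACSA-2 positive, so nearly every cell looks PE positive. The same signal without O4 antibody means it isn't O4 staining, and your prep may be as pure as usual.

To confirm, plot FITC against PE for the no-O4 control. You should see a tight diagonal, with the brightest FITC cells also brightest in PE.

Run unstained cells and fresh single stains for each colour, including today's ACSA-2 FITC, at the voltages you used for the samples. Compensation beads work if they bind your antibodies, but check for O4, which is usually an IgM. Calculate a new matrix and check that FITC-positive and FITC-negative populations have the same PE median. Then reset the O4 gate on the compensated no-O4 control. You can apply the matrix to today's FCS files, provided the signals were on scale, so you probably needn't repeat the prep.

If the signal persists, look at the unstained cells. High PE there points to autofluorescence or changed voltages, while clean unstained cells suggest PE got into a shared staining mix. If FITC spread still obscures dim O4 cells, titrate it down or use ACSA-2 APC.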